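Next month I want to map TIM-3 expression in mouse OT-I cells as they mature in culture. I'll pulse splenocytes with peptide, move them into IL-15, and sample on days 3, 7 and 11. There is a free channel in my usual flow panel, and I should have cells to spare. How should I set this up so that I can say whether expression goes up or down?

My panel only sees the outside of the cell, and my question is about expression as a whole. Those can part ways. In human CD8+ cells expanded in IL-2 after CD3/CD28/CD2 activation, surface TIM-3 goes down from day 4 to day 14 while normalized mRNA and total protein go up, and a bigger proportion ends up inside the cell. I'm changing the species, stimulus and cytokine, so for me that is a risk to test.

I'll therefore halve every sample. One half gets the surface stain on ice, with forward scatter noted for size. The other goes on a Western at the same cell number in every lane, using an antibody validated for mouse TIM-3. I'll work out the total both per cell and per β-actin.

If flow and total per cell agree, flow gives the right direction in my system. If flow drops while total per cell doesn't, I'll image permeabilized cells for an internal pool. An increase confined to the actin ratio is a normalization effect.

I'll collect lysates from the first harvest onward and plot surface and total separately.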